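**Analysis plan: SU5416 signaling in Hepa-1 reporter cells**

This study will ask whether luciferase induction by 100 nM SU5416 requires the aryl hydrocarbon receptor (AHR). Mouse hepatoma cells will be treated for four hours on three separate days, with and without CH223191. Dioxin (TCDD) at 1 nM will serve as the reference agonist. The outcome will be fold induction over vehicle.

**Interpretation.** Failed blockade will not count as AHR independence. Under these conditions, CH223191 can inhibit TCDD while largely sparing SU5416, a true agonist. Because results differ between labs, blockade will be verified in our cells.

**Primary analysis.** Both agonists will be titrated from below their half-maximal concentrations (EC50) to plateau, with and without 10 µM CH223191. Working doses, antagonist-alone wells and viability controls will be included. Runs in which 1 nM TCDD escapes will trigger troubleshooting. Nontoxic blockade of 100 nM SU5416 will be accepted as supporting dependence.

**If inhibition is weak.** We will compare fold shifts in EC50. Similar shifts will favor competition and prompt use of a lower, blockable dose. A much smaller SU5416 shift will favor ligand selectivity. Neither cause is presumed, as the question is unresolved.

**Deciding test.** If inhibition remains weak, AHR-deficient reporter cells, with and without restored AHR, will receive 3 µM SU5416 or vehicle for 18 hours. Induction confined to restored cells will be classified as AHR-dependent.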